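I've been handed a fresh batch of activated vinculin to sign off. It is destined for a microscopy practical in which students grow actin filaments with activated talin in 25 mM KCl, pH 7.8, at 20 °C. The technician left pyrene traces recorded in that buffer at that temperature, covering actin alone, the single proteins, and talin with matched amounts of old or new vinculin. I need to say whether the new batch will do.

Talin-vinculin nucleation depends jointly on salt, temperature and pH. I would worry if someone had raised only the KCl to imitate cytoplasm, because a good complex can then look dead. But this batch will be used at low salt and 20 °C, exactly where it was tested, and nobody is making a claim about cells.

The existing traces therefore answer my question. I'll divide each maximum slope by the actin-only value, check that the pair outperforms the single proteins, and approve the new batch if it stimulates assembly about as well as the old.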